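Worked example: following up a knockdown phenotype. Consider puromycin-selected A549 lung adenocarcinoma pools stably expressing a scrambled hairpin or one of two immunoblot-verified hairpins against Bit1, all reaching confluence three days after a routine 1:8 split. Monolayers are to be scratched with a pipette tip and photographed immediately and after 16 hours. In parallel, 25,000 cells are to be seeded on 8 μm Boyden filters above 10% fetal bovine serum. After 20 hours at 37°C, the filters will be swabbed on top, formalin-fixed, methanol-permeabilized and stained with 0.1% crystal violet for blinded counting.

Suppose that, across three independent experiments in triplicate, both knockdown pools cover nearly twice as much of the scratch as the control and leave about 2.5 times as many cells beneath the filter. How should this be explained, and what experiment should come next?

Bit1 most likely restrains A549 migration. The next experiment is to restore hairpin-resistant Bit1 and repeat both assays, blotting for E-cadherin and vimentin to ask whether a mesenchymal shift accompanies the motility.

Two hairpins agree in two assays, making an off-target effect unlikely. Could the knockdown pools simply contain more cells? All three refill a dish three days after a 1:8 split, implying similar net growth of roughly one doubling a day. A 2.5-fold excess within 20 hours would require more than one extra doubling, or the death of most control cells, and neither is plausible for these pools attached in serum. The difference reflects movement, and rescue should reverse it.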